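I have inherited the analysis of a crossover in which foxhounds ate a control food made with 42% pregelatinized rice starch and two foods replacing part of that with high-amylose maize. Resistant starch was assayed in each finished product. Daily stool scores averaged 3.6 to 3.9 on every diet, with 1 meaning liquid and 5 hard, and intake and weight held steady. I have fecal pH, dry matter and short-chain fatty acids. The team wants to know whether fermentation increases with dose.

My first question is whether the control gives a fair baseline. It can fail when starch is replaced by a heavy load of dextrose, because the dogs may develop diarrhea, and their feces then make every other diet look beneficial. Here the control uses cooked, digestible starch, and the hounds passed well-formed stools while eating normally and holding weight. That problem is absent, so I will use all three diets as planned.

I will express fatty acids on a dry basis by dividing each wet concentration by that sample's dry matter fraction. Then I will fit a mixed model for each outcome, with diet and period as fixed effects and dog as a random effect. The dose trend will use the resistant starch measured in the finished foods, and I will give all three pairwise contrasts with adjusted confidence intervals.

If fatty acids climb and pH falls with dose, I can read that as increased fermentation from the maize substitution. If the response is flat, I will report no detectable change across these doses.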